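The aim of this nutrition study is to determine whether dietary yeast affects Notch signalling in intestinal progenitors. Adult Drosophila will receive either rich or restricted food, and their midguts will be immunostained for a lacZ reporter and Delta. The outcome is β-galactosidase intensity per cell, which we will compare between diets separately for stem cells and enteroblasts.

We will use E(spl)mβ-lacZ, which detects weak stem cell activity alongside strong enteroblast activity. Su(H)GBE-lacZ leaves baseline stem cells at background and could conceal a dietary effect. Progenitors will be classified by Delta staining, and each cell's mean will be corrected by subtracting the median of matching reporter-free cells. Values will remain continuous. On each diet, adult-restricted Notch RNAi must bring stem cells near background before we attribute their signal to Notch. Because reporter linearity is unestablished, conclusions will concern the direction of change.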